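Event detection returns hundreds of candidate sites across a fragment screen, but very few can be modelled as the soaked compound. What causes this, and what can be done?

Most events are usually not the compound. Detection flags any departure from the ground state, including shifted waters, mobile side chains and loops, bound DMSO and noise. Differences between crystals inflate the count, while real fragments may be too weakly occupied to interpret.

Check first where events fall. The same feature appearing with unrelated compounds or solvent controls suggests background variation, whereas many events in one dataset suggest a poor crystal. Remove bad datasets, cluster the rest, and rerun PanDDA with an improved reference and at least 30 ground-state datasets per cluster. Loops around an empty cofactor site can vary even between crystals that diffract well. If events persist there, cocrystallize with saturating cofactor to help order them and rescreen, unless that pocket is your target.

For convincing but incomplete density, resoak longer or at higher concentration, then try cocrystallization. If clear density has the wrong shape, check the plate map and run LC-MS on the stock. A few percent of fragments giving modellable hits is a normal result.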